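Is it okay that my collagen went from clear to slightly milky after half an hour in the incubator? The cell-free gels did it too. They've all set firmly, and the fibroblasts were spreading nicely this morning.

Yes, that's normal. As neutralised collagen warms, it assembles into fibrils that scatter light, so the gel turns slightly milky as it sets. Firm gels, the same change without cells and nicely spreading fibroblasts all say it worked, so carry on as planned.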